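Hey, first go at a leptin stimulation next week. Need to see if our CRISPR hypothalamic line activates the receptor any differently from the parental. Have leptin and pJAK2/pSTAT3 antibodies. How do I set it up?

Start with a time course on the parental line, since many hypothalamic lines express little long-form leptin receptor. At 70 to 80% confluence, serum-starve for four to six hours, then give 100 nM leptin for 0, 5, 15 and 30 minutes. Next, compare both lines at the peak time with 0, 1, 10 and 100 nM, on three separate days.

Lyse on ice in RIPA with protease and phosphatase inhibitors. Blot for pSTAT3 (Tyr705) and pJAK2, normalising to their totals. Rely mainly on pSTAT3, as pJAK2 is often faint.

Include 10 ng/mL LIF as a positive control. If only LIF works, check Lepr-b by qPCR and consider transfecting it into both lines. Confirm any difference in a second CRISPR clone.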